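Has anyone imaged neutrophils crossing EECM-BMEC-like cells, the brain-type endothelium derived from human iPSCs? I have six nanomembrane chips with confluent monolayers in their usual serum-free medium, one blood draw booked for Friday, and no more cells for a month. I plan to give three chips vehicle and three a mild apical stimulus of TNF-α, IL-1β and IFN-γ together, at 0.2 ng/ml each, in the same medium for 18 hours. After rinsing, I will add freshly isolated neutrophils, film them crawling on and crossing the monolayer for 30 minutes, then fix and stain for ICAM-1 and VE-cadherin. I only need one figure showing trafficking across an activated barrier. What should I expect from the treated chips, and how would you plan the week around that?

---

I can't confirm who has filmed that exact combination, but these cells are known to raise ICAM-1 in response to cytokines, so the natural expectation is arrest, crawling and some crossing. That depends on your stimulus really being mild, though, and nobody has checked that on these chips.

Suppose it isn't. TNF-α and IFN-γ can synergize to loosen junctions and kill endothelial cells, and IL-1β adds to the inflammatory signalling. Our sense of a low dose comes largely from single cytokines on cells supported by serum, often with hydrocortisone. Yours get three together for 18 hours without serum's survival factors. Weakened cells could retract, then lift off during the rinse. Neutrophils would crawl into holes, and you would get a lively movie with no barrier in it.

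Against that, 0.2 ng/ml is well below common activating doses, and the cells are accustomed to this medium. But being healthy at rest says little about tolerating the mixture. Could the dose instead be too weak? The same synergy makes that less likely, and even a few crossings would give you a figure. Neutrophils activated during isolation worry me less too, because your vehicle chips should expose that.

So I expect activation, with a substantial risk of gaps or cell loss. I can't call damage certain, but your VE-cadherin stain would reveal it only after all three treated chips and the blood were spent. Simply lowering the dose would be another guess, and one figure doesn't need six chips.

I would therefore spend two chips finding the dose first. On Tuesday, give one 0.2 ng/ml of each cytokine and the other 0.02 ng/ml. On Wednesday, after 18 hours, rinse exactly as planned and stain for ICAM-1 and VE-cadherin. Choose the lower dose if it gives clear ICAM-1 with continuous junctions, and the original only if it is needed and leaves the sheet intact. If both cause gaps, go lower still. Then treat three chips on Thursday, keep one for vehicle, and film on Friday.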